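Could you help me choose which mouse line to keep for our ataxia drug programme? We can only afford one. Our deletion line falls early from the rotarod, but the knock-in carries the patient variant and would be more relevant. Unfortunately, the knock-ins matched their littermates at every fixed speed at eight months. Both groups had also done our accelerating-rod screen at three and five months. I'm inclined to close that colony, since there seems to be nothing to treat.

Keep the colony until you have checked that result. Those screens were practice, which can benefit mutants more than controls and may conceal a deficit even at high speeds. Run untested eight-month-old knock-ins and littermates at the same speeds. If you have none, give your existing mice an unfamiliar, rapidly reversing rod, repeating the familiar test that week to control for age. Impairment confined to naive mice or reversals suggests compensation and offers a possible treatment endpoint. Normal performance there supports closing the colony. Meanwhile, record "no deficit detected in previously trained mice", which leaves both possibilities open.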